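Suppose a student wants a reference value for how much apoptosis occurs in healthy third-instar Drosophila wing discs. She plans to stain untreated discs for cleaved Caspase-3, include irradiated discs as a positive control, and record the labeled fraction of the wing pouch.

**Would blank untreated discs establish that death is absent?**

No. Bright irradiated discs show that staining worked, but the antibody could still miss natural death.

**What else could reveal it?**

Cleaved Dcp-1 can label normal eye discs where Caspase-3 looks blank. That contrast is unquantified, results differ between labs, and it may not extend to wings.

**What should she do?**

She should stain sibling discs with each antibody, measure positive area at fixed settings, and check that reaper/hid/grim knockdown nearly removes any signal. If both stay blank, she should report little apoptosis detected with these markers.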